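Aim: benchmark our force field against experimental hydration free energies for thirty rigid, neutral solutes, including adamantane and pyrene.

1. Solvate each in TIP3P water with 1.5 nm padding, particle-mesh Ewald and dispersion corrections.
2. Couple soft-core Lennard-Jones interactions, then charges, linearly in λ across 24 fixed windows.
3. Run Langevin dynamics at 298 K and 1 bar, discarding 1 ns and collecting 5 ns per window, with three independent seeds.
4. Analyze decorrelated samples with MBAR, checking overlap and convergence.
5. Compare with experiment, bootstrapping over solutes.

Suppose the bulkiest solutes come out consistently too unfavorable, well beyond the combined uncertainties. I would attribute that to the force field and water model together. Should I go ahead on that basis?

An error that grows with solute size could come from either the model or the calculation, so let's build up the free energy and see whether any contribution goes missing. We first open a cavity in water, which is hardest for the bulkiest molecules. Soft-core interactions remove the endpoint singularity, but evenly spaced windows could still undersample the region where water is expelled. Here we have 24 windows, overlap and convergence checks, and independent seeds. Water rearranges around solutes this size in roughly picoseconds to tens of picoseconds, so 5 ns should be ample, and rigid molecules have no slow conformations to miss.

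Next we collect the solute's attraction to water. Truncating dispersion would discard a favorable term that grows with size, producing exactly the suspect trend. However, the plan includes dispersion corrections, and 1.5 nm of padding should make periodic artifacts small for neutral molecules. Charges are added after the repulsive cores exist, so water cannot collapse onto an exposed charge. Linear charging is also fine, since a converged free energy depends only on the endpoints.

Then we compare with experiment. A mismatch in standard states would shift every solute equally, so it would not single out the large ones. Measurements on poorly soluble compounds such as adamantane and pyrene can be difficult, but the discrepancy is consistent across the bulky solutes and well beyond the combined uncertainties.

What remains is the balance between cavity cost in TIP3P, solute-water attraction and electrostatics, including missing polarization for aromatics. All of these belong to the model being tested. We could not assign the error to the solute parameters alone, but the proposed attribution covers the water too.

I would go ahead as planned. The risk that the protocol creates this trend looks low, and I am fairly confident in attributing it to the force field and water model together.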